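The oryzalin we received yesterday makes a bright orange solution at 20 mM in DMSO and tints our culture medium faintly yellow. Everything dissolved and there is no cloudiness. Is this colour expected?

Yes, that colour is expected. Oryzalin is a dinitroaniline, and the compound itself is yellow-orange, so a 20 mM stock in DMSO is bright orange and working dilutions can tint the medium faintly yellow. With everything dissolved and no cloudiness, you can go ahead and use it.

A few points will help when you do:

- Each 0.5 mL of stock per litre of medium gives 10 µM oryzalin and 0.05% DMSO. Match the DMSO across all treatments, including the control.
- Add it after autoclaving, once the medium has cooled to about 50 °C, and swirl as you go. Oryzalin is poorly soluble in water, so check for crystals or persistent haze at higher doses.
- If you filter the stock, use PTFE or nylon, because DMSO attacks cellulose acetate and some other membranes.
- Store small, tightly capped aliquots at −20 °C in the dark, as oryzalin is light sensitive. The DMSO will freeze, so thaw it fully and mix until clear before pipetting.
- Change gloves promptly after a splash, since DMSO can carry dissolved compounds through skin, and collect spent solutions as chemical waste.

Label the treated medium as you pour it, because at low doses the tint is too faint to distinguish it reliably from the control.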